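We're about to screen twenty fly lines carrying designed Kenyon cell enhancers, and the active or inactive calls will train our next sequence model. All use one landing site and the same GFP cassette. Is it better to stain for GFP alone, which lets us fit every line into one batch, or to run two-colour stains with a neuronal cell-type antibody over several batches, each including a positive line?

A single batch makes the staining comparable, but each negative would still rest on an unmeasured premise, that the population being tested exists in that sample. When a population disappears or changes character, its output can vanish too, whether or not the component under test works.

For you, a line without normal Kenyon cells would enter the training set as an inactive sequence. The model might learn to avoid features that work, and a possibly harmful phenotype would go unrecorded. The evidence on frequency is thin, but in a small screen this could affect every negative.

Go with two colours, because an inactive call needs independent evidence of the cells in that very line. Use mouse anti-Dachshund and rabbit anti-GFP on roughly ten age-matched brains each. Locate the Kenyon cell clusters by position, since other neurons also express Dachshund, and image their full depth.

Give the model "active" for GFP in marker-positive Kenyon cells, and "inactive" only for a normal marker pattern without GFP. Restain brains with no Dachshund anywhere. Lines whose clusters lack both signals should be reported as inconclusive and withheld from the negative training examples.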